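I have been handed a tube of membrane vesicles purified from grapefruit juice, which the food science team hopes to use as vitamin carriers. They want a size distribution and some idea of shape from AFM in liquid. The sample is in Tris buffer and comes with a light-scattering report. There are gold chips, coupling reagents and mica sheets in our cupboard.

My biggest decision comes before any scanning. The gold tempts me, but EDC/NHS on a partly methyl-terminated monolayer probably drags soft membranes flat. With exosomes, it can leave sparse particles of about half the expected diameter, whereas polylysine and glutaraldehyde on mica hold more and preserve height better. If my vesicles break or the big ones wash away, calculating volumes will only describe the leftovers.

Mica comes first, then. Tris would compete for the aldehydes, so I will exchange into PBS. I will apply 100 µL of 0.01% poly-L-lysine, 100 µL of 0.2% glutaraldehyde and 15 µL of vesicles in turn, each for half an hour followed by rinsing. The sample stays wet and gets tapped within a day with a cantilever near 0.1 N/m.

From heights H and tip-corrected diameters D, I will compute (D²H)^(1/3). I am extrapolating from scant exosome evidence to plants, so I must compare against the scattering report, allowing for its bias toward large particles. If coverage is poor and the upper sizes vanish, I will try another coating.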